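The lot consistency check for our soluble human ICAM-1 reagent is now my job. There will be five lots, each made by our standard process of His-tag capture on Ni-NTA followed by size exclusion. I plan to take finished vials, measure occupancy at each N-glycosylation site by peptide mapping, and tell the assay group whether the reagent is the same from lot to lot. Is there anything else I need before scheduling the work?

First I should consider whether purification can mislead me. It can change measured occupancy: BG505 Env trimer captured with PGT145 reads higher at a few sites than the same construct purified by tag and size exclusion. I would want a second route if I were using a glycan- or conformation-dependent antibody and drawing conclusions about what the cells secrete.

But these five lots all go through the same process, and my conclusion stops at the vial. Molecules lost during purification never reach the assay group, and whatever comes through is part of their reagent. Purifying some another way would characterize material they will never use.

So the ordinary design holds. I'll digest each lot in triplicate in one batch, randomize the injections, and compare lots at each site against the method's repeatability and limits agreed in advance. The report will describe the values as occupancy in the finished reagent, purified by Ni-NTA and size exclusion. I'll request vials from all five lots and schedule the mapping as planned.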